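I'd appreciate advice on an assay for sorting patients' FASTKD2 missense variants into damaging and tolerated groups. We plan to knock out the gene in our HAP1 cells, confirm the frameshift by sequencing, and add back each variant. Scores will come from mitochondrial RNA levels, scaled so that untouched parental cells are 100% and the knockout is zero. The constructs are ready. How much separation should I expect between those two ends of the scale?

You may get no separation at all. Your scale assumes that the parent makes FASTKD2, and wild-type HAP1 can lack both its mRNA and its protein. A frameshift would then remove nothing, and each score would be divided by a difference that reflects only noise or clonal variation. Laboratories report both expressing and non-expressing stocks, with no known explanation, so I can't predict yours.

1. Spend a few days testing the parent for FASTKD2 and its five relatives by RT-PCR and immunoblot. Run 143B alongside so that you can tell true absence from a failed assay. Examine both whole cells and extracted mitochondria, with mtHSP70 as the loading control.

2. If FASTKD2 is undetectable, the first thing to try is an expressing stock or line. You could also introduce normal FASTKD2 and use that as your upper reference, provided it measurably changes the readout. If a relative is missing, try restoring it or report that limit on your scores.

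3. After editing, compare the family and associated RNA machinery with the parent by immunoblot. A relative that rises or falls could affect your zero point. Verify any shift with another clone or by adding back the normal gene.

4. Measure precursor as well as mature RNA. If an expressed target gives little phenotype and you suspect overlap, compare single and double knockouts before settling on a background.

5. Check translation, because RNA abundance can mislead. Give cells 20 min without methionine and cysteine, then 5 min with 100 μg/ml emetine, followed by 1 h with 200 μCi/ml 35S-methionine/cysteine mix.

Begin scoring variants only when your upper reference demonstrably makes FASTKD2, your lower one does not, and the normal gene reproducibly closes the gap between them.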